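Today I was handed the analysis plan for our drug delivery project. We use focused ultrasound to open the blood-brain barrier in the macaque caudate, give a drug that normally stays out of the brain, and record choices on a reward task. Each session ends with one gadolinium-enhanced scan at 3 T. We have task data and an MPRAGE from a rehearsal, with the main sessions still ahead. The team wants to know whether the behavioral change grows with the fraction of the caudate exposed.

My predictor comes from an outline, so I must get that right before fitting anything. MPRAGE can hide weak gray matter enhancement and shrink the fraction. FLASH evens out the background, but its bright vessels could enlarge it. Either error could distort the slope.

For the main sessions I will request T1-SPACE, the T1-weighted 3D variable-flip-angle turbo spin echo, with TR 700 ms, TE near 6.4 ms and 0.5 mm isotropic voxels. Moving blood fades during its echo train, leaving leaked gadolinium easier to identify. Contrast dose and timing will stay constant.

After registration to a pre-contrast MPRAGE, I will divide the enhancing volume inside the caudate by total caudate volume, then regress behavioral change on that fraction, accounting for animal. Putamen enhancement gets its own column, since spillover could also affect choices. These outlines cannot tell me drug concentration.

The gain in volume accuracy is unmeasured, and experience differs between labs. I will therefore add a gradient echo scan to the first sessions, alternating the order, and see whether the fractions depend on the sequence.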